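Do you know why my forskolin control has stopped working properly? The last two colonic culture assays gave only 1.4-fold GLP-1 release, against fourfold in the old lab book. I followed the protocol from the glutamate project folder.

I'd suspect a difference between the protocols, so compare the recipes first.

- A glutamate protocol may omit magnesium to unblock NMDA receptors. Crypts can detach without it, which inflates apparent basal release and shrinks the fold response. If it's missing, restore 1.2 mM MgCl2 in both washes and incubations, and spin supernatants before freezing.
- The old control may have included IBMX and glucose. Try 10 µM each of forskolin and IBMX with 10 mM glucose for two hours.
- The forskolin may have deteriorated, so make a fresh DMSO stock.

Your raw values should help: high basal release or low total content suggests detachment or damage, whereas low stimulated release alone suggests the drugs. Next time, run both buffers on one preparation with fresh drugs and a DPP-4 inhibitor, inspect the wells before and afterwards, and express release as a percentage of total content. If both fail, check culture health and the assay standards.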